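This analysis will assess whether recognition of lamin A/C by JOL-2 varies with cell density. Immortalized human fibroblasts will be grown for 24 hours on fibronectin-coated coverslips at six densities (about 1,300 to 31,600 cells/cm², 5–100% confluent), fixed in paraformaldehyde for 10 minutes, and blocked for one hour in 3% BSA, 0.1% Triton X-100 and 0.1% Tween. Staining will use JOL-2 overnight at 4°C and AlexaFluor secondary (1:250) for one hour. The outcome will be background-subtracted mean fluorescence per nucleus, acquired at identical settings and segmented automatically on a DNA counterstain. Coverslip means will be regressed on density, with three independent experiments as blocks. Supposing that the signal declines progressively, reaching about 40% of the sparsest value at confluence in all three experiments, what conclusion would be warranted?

Cell number rises about 24-fold across the series, so antibody supply deserves a check. A confluent coverslip of roughly 2 cm² holds about 60,000 cells. Allowing a few million lamin A/C molecules per nucleus gives roughly 0.3 pmol, only part of which will be accessible after fixation. A typical primary incubation, with 200 µL at 1–5 µg/mL, supplies about 1–7 pmol of bivalent antibody, and the secondary at 1:250 supplies roughly 10 pmol. A 60% fall through depletion would require most of the antibody to be consumed. That is unlikely with ordinary volumes, although the primary has less margin if used very dilute in a small drop. Staining sparse and dense coverslips in the same solution would check this.

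Restricted access is less plausible still. Confluent fibroblasts at 24 hours form a layer only micrometres thick, with little accumulated matrix, and receive an hour of detergent treatment. Even strongly hindered IgG crosses that distance in seconds to minutes, compared with an overnight primary and a one-hour secondary incubation.

Nuclear shape could affect mean intensity, since crowded cells tend to have smaller, taller nuclei. In widefield images, packing the same lamin into a smaller area would raise the mean, opposing the observed trend. A single confocal plane could lose some signal from the upper and lower lamina, so projections and integrated intensity are useful checks, but modest rounding is an unlikely explanation for the whole 2.5-fold decline.

The warranted conclusion is that JOL-2 recognition of lamin A/C in these fixed fibroblasts decreases with density, by about 60% at confluence. This does not establish that the cells contain less lamin A/C, because masking, modification or a conformational change of the epitope could give the same result. An immunoblot and staining with an antibody against a different region would separate abundance from epitope availability.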